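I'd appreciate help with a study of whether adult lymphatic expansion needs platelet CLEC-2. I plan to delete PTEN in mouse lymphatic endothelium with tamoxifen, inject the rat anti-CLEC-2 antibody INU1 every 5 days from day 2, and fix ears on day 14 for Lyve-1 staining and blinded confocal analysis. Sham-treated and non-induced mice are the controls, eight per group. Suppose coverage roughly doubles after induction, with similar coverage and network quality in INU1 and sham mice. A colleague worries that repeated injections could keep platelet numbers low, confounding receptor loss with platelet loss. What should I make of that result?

Let's draw what INU1 does. The first dose clears platelets sharply, and over several days they are replaced by platelets lacking surface CLEC-2. Later doses find little receptor to bind, so we expect smaller dips, although low counts could persist in some mice.

Now we ask whether that could produce our result. Had expansion fallen, we couldn't tell receptor loss from platelet loss. But expansion was unchanged, and removing platelets also removes their CLEC-2. To hide a requirement, low counts would have to stimulate growth by just enough to offset it, while also restoring network quality. That is an unlikely coincidence.

For a null result, we care more about whether the receptor stayed absent. Mice can make antibodies against rat IgG, which could weaken the day 12 dose. However, a late return would leave most of the growth period covered, as would starting on day 2. Flow cytometry around days 7 and 14, with platelet counts, would document this.

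So, with depletion confirmed, we can conclude that platelet CLEC-2 is not needed for this PTEN-loss-driven expansion in adult ears over two weeks. Your colleague's concern doesn't undermine that reading, though a modest contribution, or a role in other kinds of lymphatic growth, remains possible.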